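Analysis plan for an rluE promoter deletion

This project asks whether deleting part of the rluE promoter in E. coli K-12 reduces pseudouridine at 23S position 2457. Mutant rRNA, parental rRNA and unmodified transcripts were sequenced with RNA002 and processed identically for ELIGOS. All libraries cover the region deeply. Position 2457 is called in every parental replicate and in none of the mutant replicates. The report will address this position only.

A missing call is uninformative when the site also escapes detection in wild type, as 23S m6A1618 and the m5C sites usually do, or when reads are scarce. Here the parent consistently gives the call and coverage is deep. We will therefore take the ordinary reading, that the mutant has a candidate loss or reduction at position 2457, and proceed as follows.

1. We will tabulate the odds ratio for each replicate, defined as the native ratio of erroneous to correct basecalls divided by the corresponding transcript ratio. The starting criteria will be an odds ratio of at least 2.5 and an adjusted P no greater than 0.00001. Any tuning will use known parental sites and apply equally to both strains.
2. We will review positions 2452 to 2462, since a modification can disturb basecalling on either side. Neighbouring signals will be treated as part of the known site.
3. We will compare the underlying error rates. Agreement between mutant and transcript will support loss, and a mutant value between transcript and parent will suggest partial modification. A value close to the parent's will suggest a cutoff effect. Because the measure is semiquantitative, we will not report a percentage modified.
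4. We will sequence rluE and its promoter to verify the intended deletion and exclude a coding change.
5. We will confirm the result with a site-specific assay suited to pseudouridine, using CMC treatment followed by primer extension. An rluE knockout and a complemented mutant will serve as controls.

Detection results are mixed across laboratories, so anyone repeating this work should check the call in their own parental strain. Our data already meet that condition. If the error rates and primer extension agree, we will report that the deletion reduces or abolishes pseudouridine at position 2457.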